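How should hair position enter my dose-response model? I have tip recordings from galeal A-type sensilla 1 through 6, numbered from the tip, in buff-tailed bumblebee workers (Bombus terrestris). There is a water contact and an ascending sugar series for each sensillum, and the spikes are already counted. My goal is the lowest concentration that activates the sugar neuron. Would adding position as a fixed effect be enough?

**Best answer:** Remove sensilla 4–6 from the threshold analysis, and keep 1–3 from every worker. The three farther from the tip give a larger response to water alone, and sorting cannot distinguish it from the main sugar neuron's activity.

A fixed position effect assumes that this background stays constant across the series. However, even nonstimulating sugars shut it down above roughly 10 mM. If your sugar does too, the difference from water equals sugar spikes gained minus water spikes lost. A real response can thus be hidden, whether you adjust for position or subtract blanks. Ignoring the blanks instead lets water spikes pass as sugar detection.

On the retained counts, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` with concentration as a factor, and check residuals to select the error distribution. Give the lowest dose significantly above water after multiplicity correction, plus the dose beneath it.

The positional pattern has little replication, so plot your water counts by position to confirm it before you look at the sugar curves.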